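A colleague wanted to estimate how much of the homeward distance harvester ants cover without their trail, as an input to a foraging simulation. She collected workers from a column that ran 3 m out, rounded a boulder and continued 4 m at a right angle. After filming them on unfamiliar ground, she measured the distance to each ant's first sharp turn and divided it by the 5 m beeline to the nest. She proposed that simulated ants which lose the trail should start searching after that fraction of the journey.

Review: The fraction is only meaningful if directed travel ends at that turn. After a route with a corner, the turn may instead begin the next leg, even where there is no scent or known landmark. Expect such turns at very roughly 40–80% of the way to the corner. Her calculation could thus omit a whole segment, making simulated ants give up too early and in the wrong place.

She should return to the full videos and measure every ant's heading from its first turn to its second. A Rayleigh test will show whether these headings share a direction. If so, she should compare the mean's 95% confidence interval with the bearing from boulder to nest, and with the directions from the turn to the release point and to where the nest would lie. A match to the boulder-to-nest bearing supports retracing.

Search onset then moves to the first segment with scattered headings, and the simulation needs two directed runs. Since this behaviour is known from few colonies, her own tracks should settle which model she uses.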